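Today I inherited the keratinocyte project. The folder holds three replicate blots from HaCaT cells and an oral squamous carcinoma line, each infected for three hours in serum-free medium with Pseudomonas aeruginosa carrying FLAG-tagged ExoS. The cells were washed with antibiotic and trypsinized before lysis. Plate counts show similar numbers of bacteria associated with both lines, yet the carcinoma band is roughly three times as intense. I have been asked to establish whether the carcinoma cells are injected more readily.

I first need to think about what survives trypsin. Injected ExoS does, but so does anything carried or secreted by bacteria that the cells have swallowed. I tend to picture Pseudomonas staying outside, yet uptake can vary severalfold between lines. The plate counts give me only a sum, so similar totals could conceal very different internal populations.

I'll infect chamber slides at the original dose, in the same serum-free medium, for three hours. I'll stop another set earlier, before rounding makes the cells hard to score.

The staining order is essential. Antibody against the bacterial surface goes on while host membranes are intact. Then I'll fix, permeabilize, and stain every bacterium in a second color, adding FLAG and actin stains. Doubly labeled bacteria are outside, and those with the second color alone are inside. I'll keep separate tallies for about 150 cells per condition, drawn from independent infections. FLAG gathered around internal bacteria would hint at secretion after entry.

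The decision rests on three carcinoma-to-HaCaT ratios, namely FLAG signal, internal bacteria per cell, and external bacteria per cell. If the first two agree, uptake might explain the whole difference. Could I just divide by external counts? No, because the internal contribution would still be in the numerator.

Any additional strain or treatment will need its own blot and counts, since ExoS itself changes uptake. I'll plot signal against internal counts and look for whether matched uptake brings matched bands. I'll also probe RalA. A strong FLAG band with a weak mobility shift would make me doubt that the extra effector is reaching its substrates.

If uptake proves trivial or similar, I can reasonably argue for greater injection. If the band follows it, I'll report more cell-associated ExoS together with more internalization. That would be only a correlation, leaving open both the amount still inside bacteria and any added difference in surface delivery.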